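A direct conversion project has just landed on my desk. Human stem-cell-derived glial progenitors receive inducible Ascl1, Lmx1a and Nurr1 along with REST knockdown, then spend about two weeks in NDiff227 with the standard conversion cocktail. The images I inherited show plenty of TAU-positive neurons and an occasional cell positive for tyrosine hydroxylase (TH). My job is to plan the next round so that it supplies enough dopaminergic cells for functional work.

These counts arise from two outcomes: a cell becomes a neuron, and it switches on dopaminergic genes. The medium can strongly affect the second while barely changing the first. Good TAU staining therefore does not vindicate our recipe, and seeding more wells would just scale up an inefficient process.

I should replace NDiff227 with B27/Neurobasal and remove CHIR99021 above all, along with the SMAD inhibitors and valproate. I can expect about an order of magnitude in TH efficiency from the combined change. That choice follows from my starting cell, as adult fibroblasts do better with CHIR99021 in an N2-supplemented DMEM/F12:Neurobasal base.

Doxycycline will run continuously at 2 µg/mL from the day after transduction. The new base replaces glial medium on day 3, carrying our usual GDNF, NT-3, LM22A-4 and dibutyryl-cAMP.

Because this advice rests on few replicates, I will run both recipes on independent batches and compare day-14 TH counts and TH/TAU fractions. I also need Ki67 and GFAP for residual glia, and potassium-evoked dopamine release around day 21 before claiming function.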